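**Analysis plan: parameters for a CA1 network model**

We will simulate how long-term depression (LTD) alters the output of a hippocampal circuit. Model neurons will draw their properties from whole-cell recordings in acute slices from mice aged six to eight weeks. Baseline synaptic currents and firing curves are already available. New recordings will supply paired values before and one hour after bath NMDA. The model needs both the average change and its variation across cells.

**1. Protect the sampled distribution.** A model fitted only to neurons that tolerate NMDA may have the wrong mean and spread. Ordinary washout invites this selection, since some cells never regain their resting potential. Leftover agonist and loss of magnesium block probably sustain the depolarization. We will therefore cut receptor activation short with APV, which still allows LTD when given after induction.

**2. Generate the inputs.** All drugs will be diluted in carbogenated saline made with 125 mM NaCl, 25 mM NaHCO₃, 1.25 mM NaH₂PO₄, 3 mM KCl, 25 mM glucose, 2 mM CaCl₂, 1.3 mM MgCl₂ and 1 mM sodium ascorbate. Three primed lines with equal delays will feed the chamber at 3 mL/min and 32°C. The order will be baseline, 3 minutes of 20 µM NMDA, **5 minutes of 100 µM APV with no intervening rinse**, and saline until the hour ends.

**3. Verify before fitting.** Pilot cells should spike for roughly four minutes, repolarize stably and end with currents around two-thirds of baseline. We will tabulate unrecovered cells for every condition. If they keep appearing, we will check whether APV reaches the slice late. If depression fails, we will check whether it arrives early or remains from a previous run. Deliberately including APV during NMDA should abolish LTD.

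**4. Estimate parameters.** Reference cells will get just the APV step on the same schedule. For each property, the induced effect will equal the mean change after NMDA minus the mean change in reference cells. This keeps drift in spike threshold and upstroke from being modeled as plasticity. We will also compare the spread of changes between groups.

**5. State the uncertainty.** This recipe is workable, but the rate of loss after washout and the benefit of each ingredient are unknown. Simulations will therefore be repeated across plausible values for any lost cells. No NMDA receptor parameters will be fitted before APV has cleared.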